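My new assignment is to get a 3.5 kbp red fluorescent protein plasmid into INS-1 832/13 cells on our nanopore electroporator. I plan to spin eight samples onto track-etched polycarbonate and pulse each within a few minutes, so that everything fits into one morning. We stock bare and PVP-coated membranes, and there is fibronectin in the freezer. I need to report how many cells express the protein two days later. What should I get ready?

How much plasmid freshly spun INS-1 cells take up depends heavily on the surface beneath them. Both of our stock membranes deliver very little on my schedule, and fibronectin won't rescue them. Alumina delivers dramatically more, possibly because the cells seal better over the pores, though that is only a candidate explanation.

My first job is therefore to book atomic layer deposition and put about 12 nm of alumina on the PVP-coated stock at 90 °C. I want about 0.6% porosity and 200 nm pores. Going to 300 nm would load each transfected cell more heavily, but would transfect fewer and kill more.

On the day, I'll spin at 200g for a minute and lower each membrane onto 0.2 mg/ml plasmid in Milli-Q water. The electrode spacing will be 0.5 mm, and each sample gets two 40-second trains (28 V, 200 µs, 40 Hz).

Treatment reduces cell numbers, so at 48 hours I'll record the absolute count along with the percentage that are red. I'll schedule the cells for after the coating run.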